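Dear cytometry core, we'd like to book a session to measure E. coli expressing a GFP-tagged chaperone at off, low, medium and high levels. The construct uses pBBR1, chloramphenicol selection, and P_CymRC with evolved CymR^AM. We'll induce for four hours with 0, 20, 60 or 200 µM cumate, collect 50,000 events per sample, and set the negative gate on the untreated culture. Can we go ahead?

Please hold the booking for now. Your design needs a dark baseline and well-spaced steps from a repressor engineered to react to little inducer. That kind of tuning can raise the floor and bring the plateau closer. With CymR^AM on pBBR1, both happen. Your gate would count weakly expressing cells as negative, and your upper doses may prove hard to distinguish.

The substitutions S110G and A171V are responsible, so change both back to Ser110 and Ala171. Retain P_CymRC and the codon-optimized repressor gene, as this combination leaks less than either the evolved or the canonical circuit. Run a pilot from a few micromolar to about 200 µM, with a solvent-only sample, and pick your three doses from that curve. Bring GFP-free cells for setting the gate.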